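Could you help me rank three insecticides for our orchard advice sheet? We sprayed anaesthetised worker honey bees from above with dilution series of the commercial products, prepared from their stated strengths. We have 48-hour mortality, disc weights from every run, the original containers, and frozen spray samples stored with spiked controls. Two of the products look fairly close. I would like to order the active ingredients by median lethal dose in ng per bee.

Each of your curves arose from a separate container, whose true strength may differ from its label by tens of percent. An overstrength product looks more toxic and an understrength one looks safer, so close neighbours could swap places. How often labels are that far off is poorly established, and sprayer calibration cannot reveal it.

1. Assay three representative portions per container by validated chromatography against certified standards, checking recovery and agreement.
2. Analyse the spray samples, using the spiked controls to assess storage losses.
3. Convert disc weight gains to deposits using liquid density and disc area. A deposit of 1 µL/cm² is 100 L/ha.
4. Multiply measured g/L by measured L/ha to obtain delivered g/ha.
5. Estimate ng/bee as 10 × delivered g/ha × 1.05 cm², then refit and rank.

That last factor is the mean apparent exposed area of an anaesthetised worker sprayed from one side. It can differ by roughly half among products, so leave close rankings unresolved until you have measured residues on extra bees frozen immediately after spraying.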